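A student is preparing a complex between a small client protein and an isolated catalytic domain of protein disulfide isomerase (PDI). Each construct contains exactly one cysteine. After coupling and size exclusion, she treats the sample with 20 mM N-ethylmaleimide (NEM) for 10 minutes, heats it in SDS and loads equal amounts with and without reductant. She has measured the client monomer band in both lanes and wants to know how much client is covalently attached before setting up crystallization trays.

**1. What is the standard calculation, and when does it fail?**

The standard calculation after NEM blocking is linked fraction = 1 − (nonreduced monomer intensity ÷ reduced monomer intensity), and it reads low if bonds break during sample preparation. With an intact two-cysteine PDI active site, the second, resolving cysteine can apparently shelter from NEM inside the folded complex and then cut the neighboring disulfide in SDS. Such a result is only a minimum, to be checked against co-purification stoichiometry and a mutant lacking that cysteine.

**2. Could this happen in her sample?**

It could not. Each protein has a single cysteine, so both are occupied by the intermolecular bond. A linked pair has no spare thiol to attack it, and NEM is there simply to cap uncoupled molecules.

**3. How should she proceed?**

She should subtract background, confirm that the bands lie within the stain's linear range and apply the formula. If the nonreduced monomer were one quarter as intense as the reduced one, she would report 75% linkage. No further mutant or special quench is needed.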